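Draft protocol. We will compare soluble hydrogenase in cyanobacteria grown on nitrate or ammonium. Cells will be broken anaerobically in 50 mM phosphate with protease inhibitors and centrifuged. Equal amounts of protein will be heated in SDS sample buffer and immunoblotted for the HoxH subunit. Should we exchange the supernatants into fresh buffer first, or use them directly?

Comments. Proteolysis is the obvious concern, and the inhibitors already address it.

Using crude material raises another, because its other constituents can depress a reading. In hydrogenase activity assays, cleared extract stalls early, probably owing to small inhibitors or oxygen, which is why it is desalted anaerobically and given 2.5 mM reduced glutathione.

That problem requires a measurement that depends on hydrogenase turning over. This protocol deliberately denatures it, and electrophoresis and washing remove small metabolites before detection. Cleared lysate in dilute phosphate is routine material for a blot, so use it directly.

1. Measure protein in each supernatant.
2. Heat equal amounts in sample buffer.
3. Separate, transfer and probe for HoxH.
4. Normalise unsaturated bands to total protein.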